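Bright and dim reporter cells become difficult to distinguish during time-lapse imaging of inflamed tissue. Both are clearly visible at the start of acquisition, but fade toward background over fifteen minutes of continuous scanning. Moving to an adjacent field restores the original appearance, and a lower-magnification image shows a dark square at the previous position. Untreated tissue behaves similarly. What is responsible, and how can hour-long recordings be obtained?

This is photobleaching. The dark square marks where scanning destroyed the fluorophore, and its appearance in untreated tissue shows that inflammation isn't responsible. An hour-long recording needs a much lower light dose per minute.

The biggest gain usually comes from ending continuous scanning. Acquire one stack every 30 seconds for migrating leukocytes, or every one to two minutes for slower cells, with the laser shuttered in between. Start at 512 by 512 pixels, a dwell time of about one microsecond, no averaging and 3 to 5 micron steps through only the depth you need.

Next, reduce laser power until the dim cells are just reliably detectable, trying a quarter to half of the present setting. Recover signal with the most sensitive detectors available, a high numerical aperture objective and a wider emission window. On a confocal, open the pinhole to 1.5 to 2 Airy units. With two-photon excitation, optimize the wavelength for the reporter, since bleaching rises steeply with power. Do all focusing and adjustment on a neighboring field.

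To test the settings quickly, run the full number of planned stacks back to back on a spare field. Aim for less than about 10 to 20% signal loss, with both populations still distinct. During a real recording, also check that cells don't slow or round up, because light damage can precede visible fading.

If fading persists, take fewer planes or time points, or move to a spinning disk for superficial tissue. Modest residual bleaching can be corrected computationally, but correction cannot recover cells that have reached background. Provided reporter expression is stable over the hour, classify cells as bright or dim in the first frames and carry those identities along their tracks.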